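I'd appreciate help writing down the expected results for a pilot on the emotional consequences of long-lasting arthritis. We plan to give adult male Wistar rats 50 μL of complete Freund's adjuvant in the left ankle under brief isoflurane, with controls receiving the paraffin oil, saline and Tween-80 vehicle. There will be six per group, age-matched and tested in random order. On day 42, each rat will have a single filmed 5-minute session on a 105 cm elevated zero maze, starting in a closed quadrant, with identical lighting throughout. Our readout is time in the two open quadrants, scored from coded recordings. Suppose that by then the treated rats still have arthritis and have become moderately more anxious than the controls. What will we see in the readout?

The zero maze was developed with healthy rodents. It assumes that an animal can walk comfortably along a narrow runway and explores enough for avoidance to be measurable. Both properties need considering in rats six weeks into arthritis.

A painful ankle could keep a rat in its starting quadrant regardless of anxiety. However, rats with one arthritic ankle generally remain mobile while guarding it, and an open quadrant lies only about 40 cm from the middle of a closed one, on a level track. Slower walking also lengthens both open and closed visits, so it should affect crossings more than the division of time. Impairment would dominate if rats barely left the start, which is plausible mainly with severe disease or spread to other limbs. Milder reluctance could enlarge the anxiety effect, but is unlikely to cancel or reverse it.

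A floor effect could hide the difference if controls scarcely ventured out. That would require open times of only a few seconds, whereas maze-naive Wistars under moderate lighting usually explore considerably more.

The arthritic rats should therefore spend less time in the open quadrants on average. As a rough illustration, controls might spend 60 to 90 seconds there and arthritic rats 30 to 60, with enough overlap that six per group may miss significance. Distance travelled and walking speed within the closed quadrants, taken from the same films, will help show whether impaired movement contributed to the size of the reduction.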